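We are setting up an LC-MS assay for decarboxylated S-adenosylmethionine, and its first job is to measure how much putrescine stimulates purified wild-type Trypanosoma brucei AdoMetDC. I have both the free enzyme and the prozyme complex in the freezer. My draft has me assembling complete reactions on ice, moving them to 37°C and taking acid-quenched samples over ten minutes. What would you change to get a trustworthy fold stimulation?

Hold back the substrate until the protein has spent two hours warm. By the available account, that treatment gives this enzyme its full activity with putrescine and has no effect on the unstimulated rate. Ten minutes straight from ice may miss part of the response, however accurate your detector is.

Dilute free enzyme to 20–40 µM and complex to 0.05–15 µM in 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. Leave each for 2 h at 37°C, both with 4 mM putrescine and without it. Then add substrate well below Km and take your timed samples.

Remove protein and detergent before injection, and calibrate in both matrices in case putrescine alters the signal. Divide the linear slope with putrescine by the slope without, and state the incubation conditions alongside.

Expect around 20-fold for the free enzyme. The wild-type complex shows very little stimulation even when treated this way, so use the free enzyme as your positive control.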